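One lipid molecule in ten must be the signalling lipid PI3P before the protein complex CORVET efficiently ties suitable artificial membranes together. Recipes written for its undemanding cousin, HOPS, contain only one or two in a hundred, and can make good CORVET seem broken.

Neuroscientists meet something similar when they use a dilute genetic trigger to light up scattered neurons. The amount that works in the hippocampus can leave the cerebellum's Purkinje cells dark, probably because they are harder to trigger. Both recipes ask too much of a less responsive subject.

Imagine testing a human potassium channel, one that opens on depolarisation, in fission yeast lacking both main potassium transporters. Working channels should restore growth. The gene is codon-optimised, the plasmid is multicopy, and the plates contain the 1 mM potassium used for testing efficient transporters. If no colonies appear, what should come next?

Again a recipe has outlived the subject it was written for, so a small response could read as zero. Potassium is the scarce ingredient, and a channel that probably stays mostly shut in a strongly negative cell is the demanding user. A functioning protein might be written off.

For fission yeast this is only a suspicion. In similarly deficient baker's yeast, the full-length heart channel hERG can restore growth at about 5–10 mM KCl but not at 1 mM, though even there laboratories report mixed results. The numbers may not transfer, and enough potassium will feed cells with no channel at all. So grow channel-bearing and empty-vector cells side by side from 1 to 100 mM, and look for rescue in fine steps just below where the empty-vector cells start growing.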